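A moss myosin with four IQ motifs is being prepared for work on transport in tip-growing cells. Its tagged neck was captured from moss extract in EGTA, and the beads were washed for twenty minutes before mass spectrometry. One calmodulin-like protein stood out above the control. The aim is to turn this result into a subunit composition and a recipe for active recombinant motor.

Consider one site and one partner at free concentration C. Its equilibrium occupancy is C/(Kd + C). Washing removes free partner, so after time t, neglecting rebinding,

recovered occupancy = [C/(Kd + C)] × exp(−koff × t).

Function depends on the first factor, but the second can dominate recovery. A chain that stays bound for hours survives twenty minutes, whereas one that stays for a minute vanishes. Calmodulin itself could therefore fill most sites in EGTA and leave no signal. Whether it does so here must be tested.

1. Change the dissociation rates. Compare pulldowns in 1 mM calcium and 1 mM EGTA against IQ-deleted controls. Keep hits from either, and calmodulin regardless.

2. Keep C high. Coexpress the motor with the enriched protein and calmodulin, and include free calmodulin during purification.

3. Vary C while measuring function, which is the decisive test. Titrate the chains singly and together in EGTA gliding assays, covering 0–10 µM calmodulin. If speed rises roughly with occupancy, v = v0 + (vmax − v0)C/(EC50 + C), where v0 is unsupplemented speed, vmax is the plateau and EC50 gives half the gain. Rescue suggests vacancies. A competitor at concentration R multiplies calmodulin's apparent Kd by (1 + R/KR), where KR is its own dissociation constant, so excess enriched protein may slow the motor. If it does, supply it only by coexpression and keep calmodulin saturating. Omit calcium, which strips calmodulin from some myosins. A full neck unaffected by add-back needs no supplement.

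4. Locate tight sites by coexpressing each carrier-fused motif with each candidate. Stoichiometric copurification assigns a site, but failure proves nothing.

5. Obtain the chain ratio by actin cosedimentation against purified standards of each chain. Obtain the total by gentle crosslinking and size exclusion with multiangle light scattering. Both are needed, because the chains weigh about the same and albumin-calibrated heavy-chain amounts are unreliable.

6. Confirm IQ-dependent recruitment in moss cells, since a non-native composition can also reach full speed.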